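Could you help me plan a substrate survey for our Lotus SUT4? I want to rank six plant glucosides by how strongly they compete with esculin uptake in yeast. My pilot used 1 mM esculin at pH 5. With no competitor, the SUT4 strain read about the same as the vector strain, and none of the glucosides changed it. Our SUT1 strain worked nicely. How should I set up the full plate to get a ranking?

You need measurable uptake before anything can compete with it. At 1 mM esculin, an active SUT4 can be indistinguishable from vector because its affinity is low. Your pilot therefore says nothing yet about the glucosides, regardless of SUT1.

1. Increase esculin to 8 mM, keeping pH 5, and make sure it stays in solution. Run 1, 2 and 4 mM alongside, each with vector cells. The 8 mM figure is borrowed from potato SUT4 and findings elsewhere are inconsistent, so this is your check.
2. Shake for 60 minutes at 30 °C, wash twice, and record fluorescence at 367/454 nm divided by OD600. Select a concentration that reliably distinguishes the strains.
3. Challenge that uptake with 20 mM sucrose, using glucose and sorbitol as separate controls. Expect sucrose to remove perhaps half, since its excess is modest, and the controls to remove little.
4. Once those checks pass, rank the glucosides at equal concentrations by their reduction of vector-subtracted uptake.

If you never get above background, check plasma membrane localization and try radiolabelled sucrose as your tracer.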